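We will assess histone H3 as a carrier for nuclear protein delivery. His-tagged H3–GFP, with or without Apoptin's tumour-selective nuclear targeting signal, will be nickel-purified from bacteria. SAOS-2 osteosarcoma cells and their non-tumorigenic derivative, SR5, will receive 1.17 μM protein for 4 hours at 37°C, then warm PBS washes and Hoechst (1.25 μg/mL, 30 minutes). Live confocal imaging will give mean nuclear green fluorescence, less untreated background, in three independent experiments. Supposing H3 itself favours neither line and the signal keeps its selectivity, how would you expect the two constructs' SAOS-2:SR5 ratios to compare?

Let's start with where this readout comes from. Nuclear targeting is usually measured with proteins expressed inside cells, which are already soluble in the cytosol and free to reach nuclear pores. Ours arrives from outside on a sticky, positively charged histone, so some will survive PBS washes on the surface or sit in endosomes. That would pull both ratios towards one if it supplied much of our apparent nuclear signal. However, confocal sections through Hoechst-defined nuclei can exclude most of it, provided we avoid the bright rims, and live imaging avoids the redistribution that fixation causes with cationic proteins.

Could GFP be getting in on its own? It is small enough to diffuse through nuclear pores, but it must first cross a membrane, which ordinary GFP does very poorly. At about 1 μM, we would expect a little fluid-phase uptake into endosomes and negligible nuclear fluorescence. To erase our comparison, that route would have to rival histone-mediated delivery, which is unlikely.

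We should also ask whether H3 competes with the targeting signal. Apoptin's selectivity depends substantially on nuclear export continuing in normal cells while being suppressed in tumour cells. H3 brings its own nuclear import and chromatin binding, which could retain some protein in SR5 nuclei. To abolish the difference, that retention would have to overwhelm export. Since we are supposing that the signal remains selective in the fusion, this mainly limits how large a difference we should promise.

So we expect a SAOS-2:SR5 ratio near one for H3–GFP and a higher ratio, above one, for the construct carrying the Apoptin signal. Dividing the second ratio by the first gives the selectivity added by the signal. We should show the individual nuclear intensities too, because the ratio can rise through lower accumulation in SR5 without any extra delivery to SAOS-2.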